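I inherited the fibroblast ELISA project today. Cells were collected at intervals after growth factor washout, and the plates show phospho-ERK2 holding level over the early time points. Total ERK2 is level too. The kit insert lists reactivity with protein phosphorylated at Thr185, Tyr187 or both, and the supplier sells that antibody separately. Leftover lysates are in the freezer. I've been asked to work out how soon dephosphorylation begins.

What would the plate show when the first phosphate came off? Possibly nothing, because that molecule would still bind. My plateau could be stable phosphorylation, or it could be doubly phosphorylated ERK2 giving way to singly phosphorylated ERK2. Extra wells won't distinguish those, but the 79.97 Da mass difference will.

I'll buy the kit's antibody, couple it covalently to magnetic beads, and check that it binds the tryptic peptide containing both residues. For each time point, I'll denature, reduce, alkylate and digest 150 µg, add identical amounts of heavy mono- and diphosphopeptide, and desalt. Then I'll capture overnight at 4°C, wash, and spot with CHCA for MALDI. An unmodified ERK2 peptide needs a parallel capture and its own standard.

I want two curves. Each will show one form's endogenous/heavy ratio relative to time zero, divided by total ERK2's fold change. The onset is where the double form falls beyond replicate scatter. If I need to know which residue keeps its phosphate, I'll have to book MS/MS.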